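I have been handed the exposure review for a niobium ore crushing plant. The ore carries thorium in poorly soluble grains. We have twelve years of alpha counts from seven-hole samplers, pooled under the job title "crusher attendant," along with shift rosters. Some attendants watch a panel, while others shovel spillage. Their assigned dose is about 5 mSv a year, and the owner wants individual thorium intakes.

I could multiply the pooled mean by rostered hours, but the shovellers might be inhaling several times that amount and the filters would never tell me. I need evidence from their bodies too.

First I'll repair the air figures. I'll measure the activity median aerodynamic diameter and select a sampler validated for it, because our heads can read twofold low or worse from 10 µm upward. Weighing filters gives the loading L in mg/cm², and I'll correct for a percentage alpha loss of 30.3L − 4.90L² + 0.283L³. I'll use arithmetic means, revisit the grouping if its geometric standard deviation reaches 2.5, and sample shovellers repeatedly. Intake is concentration times hours times breathing rate, with 1.7 m³/h for shovelling and 1.2 for panel work. If the chain is in equilibrium, dividing by six gives thorium-232.

Next I'll choose the longest-serving shovellers for bioassay. Will anything show? Years at 1 Bq/day give around 0.2 mBq/day in urine and 20 Bq in the lungs. ICP-MS detects 0.002–0.01 mBq/day, whereas chest counting or exhaled thoron needs 10–30 Bq. Urine looks more promising, provided it clears the dietary level in unexposed controls.

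I'll request several 24-hour collections each, since one is only good to a factor of about 1.6. After subtracting background, I'll divide by the current ICRP prediction for 1 Bq/day over that person's service, using Type S, nose breathing and our particle size. The resulting Bq/day belongs beside the air average for the same years.

Then I'll rerun the model. Mouth breathing and particle size can move intake two- to threefold, though dose by only about 20%. Threefold slower dissolution more than doubles urine-based dose, so I want lung measurements wherever they are feasible.

If a gap persists, I'll examine sampling, grouping and respirator use and revise that person's intake. Uncredited masks couldn't explain higher bioassay results. I won't borrow a multiplier from mineral sands, where the evidence is narrow and model dependent.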